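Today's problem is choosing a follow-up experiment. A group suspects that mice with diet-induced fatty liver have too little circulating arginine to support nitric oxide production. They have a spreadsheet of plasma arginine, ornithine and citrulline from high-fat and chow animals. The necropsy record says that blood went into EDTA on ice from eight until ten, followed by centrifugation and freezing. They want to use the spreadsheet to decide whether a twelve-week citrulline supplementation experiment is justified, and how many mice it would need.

Both decisions depend on the size of the deficit, and this spreadsheet cannot yet supply it. Mouse blood left two hours on ice, even when cleanly drawn, can give arginine under 20 µM and ornithine over 150 µM, most likely because arginase keeps working. Diet might lower arginine by a quarter, whereas the wait can remove more than three quarters. And since injured liver releases arginase, equal waits could exaggerate the group difference.

Look first at each mouse. Very low arginine with high ornithine and an ordinary sum suggests conversion. Then compute arginine/(ornithine + citrulline). Expect about 0.8 on chow and perhaps 0.5 on high fat, and be suspicious below 0.1. Don't apply a correction factor, because tubes suffer unevenly.

Next, bleed mice on both diets again. Centrifuge every sample immediately, quick-freeze the plasma for storage at −80°C, and deproteinize promptly on thawing. Evidence for this artifact is preliminary, so hold part of several draws on ice to check it yourselves. Base the decision and the sample size on the promptly separated plasma.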